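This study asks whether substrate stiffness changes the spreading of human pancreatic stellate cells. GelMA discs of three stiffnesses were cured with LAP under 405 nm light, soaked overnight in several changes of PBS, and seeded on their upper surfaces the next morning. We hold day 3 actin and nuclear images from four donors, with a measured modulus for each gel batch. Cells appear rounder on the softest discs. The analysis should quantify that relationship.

Analyze spreading as an ordinary response to the substrate, and keep the culture procedure unchanged. Round stellate cells raise concern about photochemical death when they were inside the precursor during illumination, where LAP generates short-lived radicals. These cells arrived after curing and washing, so they never met that reaction. Preloading them with N-acetylcysteine would serve no purpose here.

Segment the images with stiffness labels hidden, using the same settings throughout. Exclude cells cut by the image border and clusters that cannot be separated. Record projected area as the primary outcome and circularity, calculated as 4π × area / perimeter², as the secondary outcome.

Summarize each disc by its median, since cells sharing a disc are not independent replicates. Model log area against stiffness group, with donor as a blocking factor, and report contrasts with confidence intervals. Report attached cells per field as well. If stiffness was adjusted through GelMA concentration, state that adhesive site density changed with it. Any claim about activation will require marker measurements.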